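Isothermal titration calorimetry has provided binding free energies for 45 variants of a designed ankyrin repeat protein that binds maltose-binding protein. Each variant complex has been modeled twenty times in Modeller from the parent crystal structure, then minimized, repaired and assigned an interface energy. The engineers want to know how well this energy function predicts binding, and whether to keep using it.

Each score is computed from built coordinates. For variant v, builder b and model i, write

S(v,b,i) = F(v) + B(v,b) + ε(i),

where F is the score on correct structures, B is builder error surviving preparation, and ε is independent scatter.

Averaging n models divides the variance of ε by n but leaves B intact. Correlation with calorimetry therefore tests F + B, and variant-dependent B can hide a good F.

Its size is unknown beforehand, so change b. Build twenty Rosetta models per variant with identical template and minimization, rescore, and compare correlations. Keep the better builder–score pair if held-out variants confirm it.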